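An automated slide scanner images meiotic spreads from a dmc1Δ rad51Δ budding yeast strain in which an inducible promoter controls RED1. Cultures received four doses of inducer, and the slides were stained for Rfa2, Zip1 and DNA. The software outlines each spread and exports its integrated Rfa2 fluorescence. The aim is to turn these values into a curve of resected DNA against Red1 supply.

RPA in spreads can occupy two places: resected DNA on chromosomes, and large clumps in DAPI-poor regions. The clumps form even in rad50S cells, whose breaks stay unresected.

For an outline of area A and background b per pixel, the scanner therefore records

T = S + C + Ab,

where S is chromosomal signal and C is clump signal. Subtracting background leaves S + C. Clumps become commoner as Red1 falls, so C should distort the curve itself.

Because the two sources differ in position, separate them spatially. Image rad50S cells at every dose, use them to define clumps by large area and weak DAPI, and apply those cutoffs blind. In every Zip1-positive nucleus sampled before prophase exit, retain only chromatin outside clumps, leaving holes unfilled. With retained intensity T′ and area A′,

S ≈ T′ − A′b.

Report clump frequency and the contaminating share, C/(T − Ab), separately.

This correction is reasoned but unvalidated. Require S to approach baseline in rad50S and the trend to survive modest cutoff changes. Since S depends on both break number and tract length, measure breaks separately and establish length by hotspot Southern blot.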